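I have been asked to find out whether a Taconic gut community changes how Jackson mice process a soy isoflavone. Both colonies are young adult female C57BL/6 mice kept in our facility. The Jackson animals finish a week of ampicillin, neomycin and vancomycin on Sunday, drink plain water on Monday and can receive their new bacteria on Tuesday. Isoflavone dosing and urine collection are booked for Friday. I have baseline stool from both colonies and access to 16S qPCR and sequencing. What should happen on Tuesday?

Most people would gavage caecal slurry, since the dose is controlled. But gavaged mice take about a week to resemble their donors, whether the material is caecal or faecal, so on Friday I would be measuring a half-assembled community.

Co-housing gets there in about a day. I will put each recipient with one untreated, age-matched Taconic female in a fresh cage with autoclaved supplies, keep them together and collect stool after one and three days. Stability after such early separation is unknown, so I will sample again at urine collection.

I cannot confirm transfer by qPCR, because total load rebounds within days even when nothing is transferred. Instead I will check that donor-specific variants have arrived and few native ones remain, and compare unweighted UniFrac distances to untreated mice from both colonies. An antibiotics-only group will show what regrowth alone looks like.

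If we later swap donors and recipients, that needs its own four-week pilot. Gavage can work one way and fail the other, and I cannot assume co-housing would rescue it.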